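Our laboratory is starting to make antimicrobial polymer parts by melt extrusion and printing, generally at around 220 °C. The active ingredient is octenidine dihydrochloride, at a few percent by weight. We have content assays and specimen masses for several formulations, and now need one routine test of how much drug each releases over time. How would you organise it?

Build the test around the drug as it exists after processing. Such temperatures can turn this water-soluble salt into a poorly soluble, though still active, material. A test in water may then mainly report the medium's limit. For a blend such as PLA:PEO, surfactant can make the difference between negligible and almost complete release.

Begin by heating a reference portion to match your process, for example five minutes at 220 °C plus the extrusion step. Find its solubility at 37 °C in 2 wt% Tween 20. Allow 20 mL of that medium per specimen, enlarging the volume until it could dissolve at least three times the load.

Agitate at 37 °C and sample from one hour to one week, replacing what you withdraw and counting it in the cumulative total. Quantify at 280 nm with medium-matched standards and unloaded parts as blanks, then extract the residual drug. Include water and a culture medium, as the surfactant figure probably exceeds delivery in use.

Support for this approach is still slight. For cooler processes, compare solubility before and after heating, and omit the surfactant if it remains adequate.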